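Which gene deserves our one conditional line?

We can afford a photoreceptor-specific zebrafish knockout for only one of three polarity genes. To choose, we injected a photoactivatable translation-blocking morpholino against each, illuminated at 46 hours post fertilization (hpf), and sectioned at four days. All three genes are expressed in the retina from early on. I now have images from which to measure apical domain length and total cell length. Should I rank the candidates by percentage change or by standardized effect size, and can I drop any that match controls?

Your illumination at 46 hpf came only six hours before photoreceptors start differentiating, at about 52 hpf. All three proteins were probably already stocked, and the morpholino only stops further synthesis. Release, binding and protein decay can together require close to a day. Either ranking might therefore reflect which protein disappears fastest, and you could discard the gene that matters most.

Repeat the screen before committing to a line. Subtract a lead of about 22 hours from onset and illuminate at 30 hpf, with additional groups at 24, 36 and 42 hpf. The right lead is poorly established and may differ among your genes. For each, use the latest time that yields a strong phenotype while preserving retinal layers, which remaining protein probably sustains for a time.

Then compare apical length as a fraction of cell length against injected, unilluminated siblings. Put cell counts beside it, because a knockdown may also prevent photoreceptors from appearing. Treat a candidate as negative only if staining shows that its protein was depleted at 52 hpf.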